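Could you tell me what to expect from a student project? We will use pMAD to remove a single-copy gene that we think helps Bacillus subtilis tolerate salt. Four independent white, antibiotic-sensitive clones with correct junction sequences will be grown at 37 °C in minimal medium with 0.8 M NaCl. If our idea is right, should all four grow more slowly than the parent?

You are treating the clones as equivalent because they agree at the places you intend to inspect. But things that match at a few checkpoints can differ everywhere else, and a sequence missing from its home may still be present in the cell.

Your four will share a junction and lack the vector markers. Those that really lack the gene should grow more slowly, if you are right. One that kept an expressed copy elsewhere could look partly or wholly parental. Averaging it in would shrink the effect, and trusting it over the others could make you abandon a correct idea.

B. subtilis clones can gain a copy of the target at another locus during pMAD deletion, even when there was only one to begin with. Neither the cause nor the rate is known, so I can't say whether any of yours will.

Have the student treat all four as provisional until a PCR with two primers inside the deleted stretch comes up blank. Keep those primers off the arms, retained coding ends and anything shared with paralogs. The parent must give the band, water must not, and each clone's DNA must amplify at an unrelated locus. Restreak positives, retest fresh DNA, and discard any that remain positive before starting the salt cultures.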